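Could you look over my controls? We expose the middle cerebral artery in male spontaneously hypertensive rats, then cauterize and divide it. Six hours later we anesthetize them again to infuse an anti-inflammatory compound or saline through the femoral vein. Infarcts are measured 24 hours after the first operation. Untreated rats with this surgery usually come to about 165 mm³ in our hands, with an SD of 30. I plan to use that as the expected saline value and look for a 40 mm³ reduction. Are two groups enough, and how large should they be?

Infarcts in these experiments come from lost blood supply and, when an artery is reopened late, sometimes from the returning flow as well. In this strain, releasing a snare at 6 hours can yield a 24-hour lesion around 1.5 times the permanent size. That effect is thinly documented and varies among labs, so pilot it if you ever adopt a reversible occlusion.

Your artery is cauterized and divided, however. The procedure at 6 hours restores no flow through it, so your usual 165 mm³ is the right expectation and two groups will do.

Randomize the rats to compound or saline, giving both the same second anesthetic, infusion volume and access to food. For 80 percent power at two-sided 5 percent, 16 × (30/40)² + 1 gives 10 per group, to which you should add your normal allowance for losses.

Have a blinded reader subtract surviving ipsilateral area from contralateral area, multiply by section thickness and total the sections. Report swelling separately, and compare the two concurrent groups as planned.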